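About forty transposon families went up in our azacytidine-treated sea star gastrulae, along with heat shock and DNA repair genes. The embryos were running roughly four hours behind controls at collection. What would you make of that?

I'd suspect drug stress plus developmental delay before crediting demethylation. Azacytidine damages DNA and disrupts RNA function, and transposon expression responds to both stress and stage.

1. Compare with stage-matched controls, or an untreated time course, to see which families the delay explains.
2. Measure methylation globally, since azacytidine can harm invertebrate embryos without demethylating them, then at the remaining families. Direct derepression predicts that they start methylated and lose it, and many echinoderm transposons have little to begin with.
3. Check whether the reads come from introns or readthrough, which can mimic activation.
4. Next time, include a lower dose and a stressor such as hydroxyurea, titrated to a similar delay. Also pilot zebularine and the non-nucleoside inhibitor GSK-3484862, checking methylation and development, since responses vary by species.

Families that lose methylation and rise beyond both the stage and stress controls are your convincing candidates.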